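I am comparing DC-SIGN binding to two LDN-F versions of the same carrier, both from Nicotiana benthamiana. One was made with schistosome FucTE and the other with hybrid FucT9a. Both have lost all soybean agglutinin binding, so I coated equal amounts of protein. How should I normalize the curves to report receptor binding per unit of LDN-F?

Measure that denominator first, because lectin binding disappears with absent GalNAc as well as masked GalNAc. Limited evidence suggests FucTE gives mostly LDN-F, whereas FucT9a gives less, plus substantial fucosylated terminal GlcNAc. Take mass spectra of PNGase A-released glycans before and after digestion with β-N-acetylglucosaminidase plus β-N-acetylhexosaminidase. Both motifs resist, but the side product weighs 203 Da less. Estimate each from its share of total glycan signal after digestion. Fucosylated GlcNAc could also contribute to DC-SIGN binding, so wherever it is present, rescaling cannot assign the response to LDN-F alone.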